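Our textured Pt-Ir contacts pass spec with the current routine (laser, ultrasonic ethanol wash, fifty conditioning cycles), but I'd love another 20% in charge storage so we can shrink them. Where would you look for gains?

I'd look first at the wash. Accessible surface area largely sets charge storage, and even a minute of sonication can break off useful texture while the surface still looks intact. Try a CO₂-snow jet after lasing instead, which clears loose particles while removing less texture. The gain depends on your fluence and may not reach 20%, so compare after your fifty cycles, and image the same spots by SEM before and after cleaning.

Next, vary the laser texture. Try a crosshatch if you aren't using one, a 20 to 30% tighter hatch, or 1.5 to 2 times the passes at slightly lower fluence. Change one thing at a time, with about five contacts per condition alongside current controls.

Conditioning is the cheapest thing to check meanwhile. Overlay cycles 40 and 50, and if the voltammogram is still growing, extend to 100 or 200 cycles within your present limits. Activating the iridium may add some capacity, though gains are limited at 10 to 20% Ir and aggressive cycling dissolves platinum.

If those fall short, sputtered or electrodeposited iridium oxide can give well beyond 20%, at the cost of adhesion testing and requalification.

Compare candidates at the same scan rate and window, and if these are for stimulation, measure voltage transients at your real pulse width. Deep pores can add slow-scan capacity that short pulses can't reach. Don't skip cleaning, since loose particles inflate capacity and then shed. Bear in mind that 20% more capacity per area buys about 17% less area, or only 9% off a disc's diameter.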